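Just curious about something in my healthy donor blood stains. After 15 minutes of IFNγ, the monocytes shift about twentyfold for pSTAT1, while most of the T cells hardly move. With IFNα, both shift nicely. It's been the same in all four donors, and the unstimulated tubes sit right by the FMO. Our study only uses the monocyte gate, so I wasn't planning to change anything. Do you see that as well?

Yes, that's the expected pattern in healthy blood. Monocytes express plenty of both IFNγ receptor chains, whereas most T cells carry IFNGR1 but keep very little of the second chain, IFNGR2, on their surface. They can bind the cytokine but signal weakly. Both cell types have a working type I interferon receptor, which is why IFNα moves them both.

Your IFNα tube also shows that fixation, permeabilization and pSTAT1 staining are working in the T cells. With four donors agreeing and the unstimulated tubes sitting by the FMO, I wouldn't change anything either. A twentyfold shift gives you a very good window for a monocyte study.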